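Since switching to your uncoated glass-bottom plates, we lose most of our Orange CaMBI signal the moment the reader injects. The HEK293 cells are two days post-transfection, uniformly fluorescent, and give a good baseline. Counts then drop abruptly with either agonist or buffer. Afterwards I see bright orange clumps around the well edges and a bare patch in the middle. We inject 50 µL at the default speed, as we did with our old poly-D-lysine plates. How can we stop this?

The injection is almost certainly washing your cells off the glass. HEK293 cells grip uncoated glass poorly, and the bare center, clumps at the edges and drop with buffer alone all fit. Your expression and baseline suggest the sensor is fine.

Coat the plates with poly-D-lysine. Cover each well bottom with 0.1 mg/mL solution (about 50 µL in a 96-well plate), leave it for an hour at room temperature, rinse three times with sterile water and dry in the hood. Rinse thoroughly, since free polylysine is toxic. Precoated plates work too. Aim for 70 to 90% confluence on the assay day, because overgrown HEK293 cells peel off in sheets, and make medium changes gently against the wall.

Soften the injection as well. Start at about 50 to 100 µL/s, or the slowest setting that dispenses cleanly, with around 100 µL already in the well to cushion the jet. Aim toward the wall if your reader allows it, and turn off vigorous shaking. If cells still lift, inject 20 to 25 µL of proportionally more concentrated agonist.

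You can check both fixes on one plate. Coat half, then inject buffer at the default and slow speeds into a few wells of each half. Look at the monolayers before and after, and choose the fastest setting that leaves them intact with a nearly flat trace, since very slow injections mix poorly. Then confirm the response with agonist. If a small dip remains over an intact monolayer, it is probably substrate dilution, so include the same substrate concentration in the injected solution.

If coating and gentler injection aren't enough, try fibronectin at about 10 µg/mL, or return to your old poly-D-lysine plates. Unless you need glass for imaging, coated white plastic is usually better for luminescence anyway, as it sends more light to the detector.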